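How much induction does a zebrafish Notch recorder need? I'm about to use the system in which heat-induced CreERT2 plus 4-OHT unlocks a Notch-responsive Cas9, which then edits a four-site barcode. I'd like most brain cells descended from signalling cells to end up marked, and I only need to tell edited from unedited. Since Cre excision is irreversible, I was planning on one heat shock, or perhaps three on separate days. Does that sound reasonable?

You need an early shock followed by cycling. In marker-positive fish, expect about 80% of mappable brain barcodes to be edited that way, versus about 20% after one shock. Spreading out three shocks barely improves the gel.

Heat 8-hour embryos for 35 minutes at 37°C and leave them overnight in 10 µM 4-OHT at 28.5°C. At 24 hours, load barcode carriers one per PCR tube in 100 µl of embryo medium containing 10 µM 4-OHT. Program 16 repeats of 25 minutes at 37°C and 45 minutes at 28.5°C, renewing the drug after the fourth. Then give four hours in dishes at the same concentration and 28.5°C, and keep fish with the Cas9 marker. You'll get larger deletions, which suit your readout.

You may wonder why this helps if excision is irreversible. Possibly each pulse provides CreERT2 only briefly, though total time at 37°C could matter more than the pulsing. Your choice is the same under either explanation, because it is the complete schedule that works. Run all of it.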